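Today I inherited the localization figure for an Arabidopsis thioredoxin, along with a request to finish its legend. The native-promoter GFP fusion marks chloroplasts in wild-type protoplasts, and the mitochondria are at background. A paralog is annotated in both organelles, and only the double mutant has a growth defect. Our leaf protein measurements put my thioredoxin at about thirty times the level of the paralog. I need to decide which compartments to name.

I would worry about a missed compartment if mine were the scarce partner of an abundant, redundant paralog. That is when imaging in the paralog's knockout, with a strong-promoter test alongside, earns the extra work. But mine is by far the more abundant protein, so I can read these images in the usual way. I will confirm the overlap in single sections against the dye-only controls and name chloroplasts. The legend will specify the native promoter and wild-type protoplasts, and will say that mitochondrial fluorescence was not detected.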